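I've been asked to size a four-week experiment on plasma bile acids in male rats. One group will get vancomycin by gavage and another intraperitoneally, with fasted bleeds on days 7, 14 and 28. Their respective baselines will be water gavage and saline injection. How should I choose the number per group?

An injected group serves as a baseline, which makes me pause. A reference that acts like the treatment shrinks the difference, and I would size for the wrong effect. In RNA splicing assays, a "neutral" insert that suppresses splicing makes real suppressors look inactive.

That requires an active ingredient in the reference. Repeated intraperitoneal vancomycin would qualify, because it lowers secondary bile acids and hippuric acid much as oral dosing does, possibly by reaching the gut in bile. But my baseline syringes hold only saline, and both antibiotic groups count as treatments.

So I'll do the ordinary power calculation for each arm against its vehicle, using pilot variance between animals on the log scale.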